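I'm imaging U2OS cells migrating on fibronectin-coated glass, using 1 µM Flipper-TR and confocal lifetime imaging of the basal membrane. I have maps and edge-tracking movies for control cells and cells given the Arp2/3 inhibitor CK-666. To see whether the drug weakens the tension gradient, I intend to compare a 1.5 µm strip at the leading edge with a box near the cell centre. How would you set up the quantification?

Move your measurement inward. That strip lies within a rim that stays high even without protrusion, probably because it includes free membrane reading about 0.25 ns above glass-attached membrane. Treated cells could lose their gradient yet appear to retain much of it.

Plot lifetime against distance d from the edge. Exclude the width over which retracting edges settle, initially 2–3 µm, then fit τ = a − G·d at the front out to 10–12 µm. Compare G between groups over identical windows. These limits are approximate, so confirm that rear slopes are near zero.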